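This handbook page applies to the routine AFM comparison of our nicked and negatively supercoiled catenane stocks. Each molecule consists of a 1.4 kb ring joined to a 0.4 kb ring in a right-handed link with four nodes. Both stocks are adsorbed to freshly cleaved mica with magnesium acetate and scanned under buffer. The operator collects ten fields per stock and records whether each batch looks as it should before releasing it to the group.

1. Count self-crossings on nicked and supercoiled unlinked plasmids in the same buffer, because adsorption with Mg²⁺ usually removes most plectonemic crossings.
2. If few remain, expect more clusters in the nicked catenane stock. Right-handed linking promotes a positive loop that gathers the crossings, and negative supercoiling resists it.
3. Never reject a supercoiled batch for looking open, since its linking deficit can persist as twist. Check suspected nicking on a gel.
4. Revalidate for other ring sizes, handedness or surfaces, because this pattern is established for only one geometry with Mg²⁺.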